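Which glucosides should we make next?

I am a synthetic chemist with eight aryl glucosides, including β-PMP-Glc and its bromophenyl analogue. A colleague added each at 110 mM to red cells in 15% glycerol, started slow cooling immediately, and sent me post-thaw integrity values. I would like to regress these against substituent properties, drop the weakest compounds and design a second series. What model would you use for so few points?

Best answer: Repeat the freezing before fitting anything, because this screen could make you discard your best compounds. Cooling began immediately, and under that handling 110 mM β-PMP-Glc tends to finish 10–20 points worse than glycerol by itself. Give it 5–10 minutes at room temperature and it tends to finish about that much better. No regression can recover that reversal from your present values.

1. Find each compound's exposure window. Try ten minutes at ambient temperature first, then cover 0, 5, 10 and 30 minutes both there and on ice. Offset the start times so that exposures are exact, and give every condition a glycerol-only partner. Waiting too long can also reduce survival.
2. Vary concentration in both directions. β-PMP-Glc can become harmful when halved to 55 mM, while the bromophenyl compound works better near 30 mM than at 55 mM. One shared dose cannot rank them, and you cannot scale results proportionally.
3. Use one freezing program. Induce ice at −5°C, hold five minutes, descend at 1°C/min to −40 or −50°C, and then store at −80°C. Cutting the ramp short raises control survival and may hide differences. Thaw duplicates before storage to see when injury occurs.
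4. Thaw in a 37°C bath. With hematocrit as a fraction, percent intact is 100 × [1 − (1 − hematocrit) × supernatant hemoglobin / total hemoglobin]. Rank by gain over the matched control. Ice inhibition and tolerance in unfrozen cells are inadequate substitutes.
5. Assay methemoglobin and exclude oxidizing candidates, since an intact membrane can enclose ruined hemoglobin.

Then plot each compound's best reproducible gain against one property at a time, which is about all eight points support.

The window is known only for β-PMP-Glc at small scale, and uptake remains an unconfirmed explanation. Your analogues may need different times, so do step 1 for each.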